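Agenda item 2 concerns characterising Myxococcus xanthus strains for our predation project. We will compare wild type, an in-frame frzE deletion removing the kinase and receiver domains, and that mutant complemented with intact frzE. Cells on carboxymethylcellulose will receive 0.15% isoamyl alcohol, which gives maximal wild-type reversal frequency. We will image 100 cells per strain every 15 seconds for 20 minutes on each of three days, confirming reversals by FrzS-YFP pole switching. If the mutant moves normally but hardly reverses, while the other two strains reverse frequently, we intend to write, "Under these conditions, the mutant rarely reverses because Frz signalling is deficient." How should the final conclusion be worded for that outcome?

Isoamyl alcohol is a solvent as well as a stimulus of reversals, so it could affect membranes or motility independently of Frz. However, all three strains receive the same dose, and the stipulated outcome has the mutant moving normally. Toxicity or stalled motors would not explain cells that travel well but seldom turn back. Using a maximally stimulating dose leaves basal behaviour untested, but the sentence is already confined to these conditions.

Carboxymethylcellulose is not a neutral support either, since it favours pilus-driven movement and influences how cells attach. Yet the wild type and complemented strain reverse frequently on it. Similarly, the YFP tag and its excitation light could disturb cell behaviour, but the controls experience both and still reverse. FrzS pole switching also helps distinguish true polarity changes from pauses or recoil.

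Frames taken every 15 seconds should resolve reversals separated by a minute or more. A mutant oscillating too quickly to be scored would make little net progress, contrary to its normal movement. Following 100 cells per strain for 20 minutes on each of three days is ample for so large a contrast.

The deletion could have brought a polar effect or an unrelated mutation with it. Its in-frame design makes the former unlikely, and rescue by intact frzE answers both. Removing the kinase and receiver together prevents assigning the defect to either domain, but the proposed wording makes no such assignment. FrzE is the central kinase of the pathway, so describing its loss as deficient Frz signalling is fair.

Keep the sentence as proposed: "Under these conditions, the mutant rarely reverses because Frz signalling is deficient." Given normal movement and successful complementation, that conclusion can be stated with high confidence.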